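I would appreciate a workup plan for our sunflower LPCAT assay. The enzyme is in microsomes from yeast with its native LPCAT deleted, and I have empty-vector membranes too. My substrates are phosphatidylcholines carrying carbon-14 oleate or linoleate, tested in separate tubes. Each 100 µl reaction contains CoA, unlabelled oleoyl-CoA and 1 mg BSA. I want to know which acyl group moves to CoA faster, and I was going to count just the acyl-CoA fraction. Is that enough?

Yes, that is enough. Counting only acyl-CoA misleads when the product is destroyed during incubation, as happens with ricinoleate. Yeast thioesterases hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA and BSA barely protects it, so that assay needs the free acid counted too, with a CoA scavenger control. Your substrates are oleate and linoleate. Both are ordinary unsaturated C18 chains whose CoA esters remain recoverable with the amount of BSA you use, so go ahead as planned.

1. Deliver 9 nmol of one labelled phosphatidylcholine to freeze-dried microsomes containing about 40 µg protein. Prepare replicates for each substrate and matching tubes of empty-vector membranes.
2. Add 200 nmol CoA, 10 nmol unlabelled oleoyl-CoA and your 1 mg BSA in 100 µl phosphate buffer at pH 7.2.
3. Incubate at 30 °C for an hour. As with any rate comparison, include a shorter time point to confirm that product is still accumulating steadily.
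4. Stop with acetic acid and chloroform/methanol, then spin to separate the phases. Remove the chloroform, keeping the aqueous layer and the denatured protein. Most of your acyl-CoA travels with that protein, so take care not to pipette it away.
5. Wash the retained material three times with chloroform to remove unreacted labelled lipid.
6. Saponify it, acidify, extract the fatty acids and count them. Each tube contains only one labelled acyl group, so you need not separate them from one another.
7. Calculate nmol transferred as (sample acyl-CoA dpm − empty-vector acyl-CoA dpm) / specific radioactivity in dpm per nmol. Use each substrate's own specific radioactivity, since the two stocks may differ.

Divide by incubation time and protein to obtain rates, using a time point within the linear range and the same microsome batch for both substrates. The ratio of the linoleate rate to the oleate rate answers your question, and you can report it with the spread among replicates.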